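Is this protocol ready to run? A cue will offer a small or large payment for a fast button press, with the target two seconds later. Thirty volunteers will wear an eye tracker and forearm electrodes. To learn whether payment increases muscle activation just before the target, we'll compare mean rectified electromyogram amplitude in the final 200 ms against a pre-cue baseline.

Averaging just ahead of an expected event can be misleading when the response starts late and the recorded signal is slow to follow. That combination probably explains why pupil size can conceal a reward effect that dilation slope, fitted from around −700 to +300 ms, reveals.

Your outcome comes from the electrodes, so the slow stage is missing. The electrical signal accompanies muscle activation within milliseconds. If volunteers tense more during those final 200 ms, amplitude rises during those same 200 ms, with nothing left to accumulate.

Go ahead as written, taking each volunteer's baseline-corrected mean amplitude and comparing the two payments.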